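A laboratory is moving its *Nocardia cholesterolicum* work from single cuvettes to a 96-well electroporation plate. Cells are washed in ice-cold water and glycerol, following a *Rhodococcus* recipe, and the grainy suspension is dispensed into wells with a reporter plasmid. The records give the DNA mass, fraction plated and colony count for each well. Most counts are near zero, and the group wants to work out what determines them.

Each colony requires a cell that meets DNA, becomes permeable and survives. Suppose a well holds N cells, of which a fraction d are dispersed and transform with probability p. Cells in clumps yield colonies with probability q. Plating a fraction f gives:

Expected colonies = f × N × [d × p + (1 − d) × q].

Clumps probably restrict DNA access and distort pulse exposure, making q small. The count then approaches f × N × d × p. Tuning the pulse changes p, which achieves little while d is near zero, whether in wells or cuvettes.

Therefore, raise d first. Cold washing can clump this species even if it suits a relative. Harvest without icing, wash three times in room-temperature deionized water and once in room-temperature 10% glycerol, and ice only the final suspension for immediate use.

The mechanism is unproven and the evidence covers one strain. Check by splitting independent cultures between wash temperatures, matching final density and chilling. Compare clumping microscopically, along with colonies ÷ (µg DNA × f).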